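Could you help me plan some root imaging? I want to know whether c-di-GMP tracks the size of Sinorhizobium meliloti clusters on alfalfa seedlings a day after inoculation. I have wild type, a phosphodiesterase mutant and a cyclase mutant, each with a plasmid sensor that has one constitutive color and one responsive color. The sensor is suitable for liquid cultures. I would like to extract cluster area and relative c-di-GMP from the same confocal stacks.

Measure cluster morphology on separate seedlings inoculated with plainly labeled bacteria, and interpret the sensor only for strains whose clusters match that reference. In squid, high-c-di-GMP Vibrio fischeri carrying the sensor pFY4535 forms small, diffuse groups instead of aggregates, although that sensor works in culture. The effect is not established for rhizobia on roots, but sensor images alone could not separate it from a real mutant phenotype.

1. Make a version of each strain carrying only constitutive GFP. Begin with the strain that gives the highest sensor signal, but cover all three, since a match in wild type does not clear either mutant.
2. Inoculate separate seedlings with the sensor and GFP versions at the same dose. Grow them together and image the same root zone at the same time after inoculation.
3. Include enough seedlings to reveal ordinary plant-to-plant variation. Record cluster area, number and compactness, and retain roots with no clusters as zero counts.
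4. Compare the two versions of each strain against that variation. Use the constitutive channel to outline sensor clusters, so that the responsive signal does not set their boundaries.
5. Where the versions agree, you can use the sensor clusters, though agreement is not proof of accurate sensing. Within each outline, calculate (responsive signal − its background) / (constitutive signal − its background). Relate this relative reading to cluster area.
6. Where they disagree, inoculate more seedlings with that strain carrying a third label, such as constitutive mCherry, to find the odd one out. If mCherry agrees with the sensor version, use mCherry as the reference and calculate the ratio as above. If mCherry agrees with GFP, report morphology from the plain labels and withhold that strain's c-di-GMP reading on roots.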